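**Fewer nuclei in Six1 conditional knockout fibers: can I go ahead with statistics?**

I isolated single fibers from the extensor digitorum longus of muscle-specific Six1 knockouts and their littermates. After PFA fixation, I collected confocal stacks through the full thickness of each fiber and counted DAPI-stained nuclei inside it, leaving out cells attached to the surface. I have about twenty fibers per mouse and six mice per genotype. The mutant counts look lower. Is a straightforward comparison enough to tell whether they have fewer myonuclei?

**Best answer**

Yes, go ahead. The time to worry about falsely low counts in a mutant is when you identify cells through a protein whose expression the mutation may reduce. PAX7 staining after deletion of Six genes is an example, because faint cells can go unseen under conditions that suit littermates. In that case you would need to validate detection in mutant tissue.

You counted with DAPI, which binds DNA. Losing Six1 does not take away the DNA that makes a nucleus visible, so extra retrieval or permeabilization trials would add nothing.

Divide each count by the length of fiber imaged to get nuclei per millimeter, ideally scoring blind to genotype and checking that fibers are similarly stretched. Average within each mouse and compare the six values per group, or fit a mixed model with mouse as a random effect. Show the individual animals and a confidence interval for the difference. Include nuclei per fiber volume if diameters differ. A clear decrease per length can be read as fewer myonuclei.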